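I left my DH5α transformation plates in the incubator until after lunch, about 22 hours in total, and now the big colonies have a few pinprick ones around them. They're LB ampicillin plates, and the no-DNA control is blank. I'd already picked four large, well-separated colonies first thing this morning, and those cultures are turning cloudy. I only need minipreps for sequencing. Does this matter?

No, your minipreps should be fine. The pinpricks are satellites, which are untransformed cells that grow once β-lactamase from a real transformant has destroyed the ampicillin nearby. They are normal after 22 hours. Your blank control shows that the selection worked, and you picked large, well-separated colonies before the extra incubation.

You can carry on as planned:

1. Let the cultures grow for about 12 to 16 hours in total. If that falls at an awkward time, a high-copy plasmid usually gives enough for sequencing from a properly turbid culture at around 8 hours.
2. Keep a little of each culture in the fridge, or freeze some in 15 to 25% glycerol, so you can regrow whichever clone is right.
3. Pellet 2 to 5 mL and miniprep it. The pellets also keep well at −20 °C if you'd rather prep tomorrow.
4. Elute in 30 to 50 µL, measure the concentration, and send the amount your sequencing provider asks for.

Seal the plates and put them in the fridge as a backup. If you need more clones, pick from the centre of a large colony, and restreak on fresh ampicillin if satellites are touching it. Taking plates out at about 16 hours, or using carbenicillin at 100 µg/mL, will keep satellites down next time.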